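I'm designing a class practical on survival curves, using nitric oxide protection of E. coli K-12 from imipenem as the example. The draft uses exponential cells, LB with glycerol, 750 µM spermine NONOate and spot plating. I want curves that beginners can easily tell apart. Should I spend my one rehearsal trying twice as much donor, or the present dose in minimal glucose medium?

Your draft looks for a response to stress in pampered cells, which can often ride that stress out. Something similar happens in mammary cell colony assays, where constant growth supplements hide the effect of losing the tumour suppressor p53, possibly by removing the stress it responds to.

Your cushion is LB. It probably lets cells hold their proton motive force despite inhibited respiration, so imipenem keeps killing. Students could see overlapping curves and decide that nitric oxide does nothing.

Take the second option, because this protection depends heavily on medium. Grow and treat the cells in minimal salts with 0.4% glucose, keeping 750 µM donor and an LB set for comparison. Add a positive control with about 50 µM of the uncoupler CCCP, checking that it doesn't kill alone. Also read DiSC3(5) fluorescence after 15 minutes, which should show greater depolarization in the minimal cultures.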